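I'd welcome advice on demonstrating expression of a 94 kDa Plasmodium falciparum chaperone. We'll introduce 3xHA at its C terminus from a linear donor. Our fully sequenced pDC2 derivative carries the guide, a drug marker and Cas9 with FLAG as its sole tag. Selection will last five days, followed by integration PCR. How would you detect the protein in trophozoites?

Whenever a band's position is going to identify it, I ask what else could appear there, since species with matching mobility get read as one. A singly folded strand of guanine-rich DNA, for example, can run beside multistranded forms and be mistaken for them.

At your target's size, the candidate would be a presumed 95 kDa fragment of lingering Cas9. With 3xHA-tagged versions, this can accompany the full 168 kDa protein and falsely suggest expression. To do so, though, it must bind the detecting antibody. Your Cas9 carries only FLAG, so anti-HA will see neither form.

Go ahead with a standard anti-HA Western. Load equal amounts of stage-matched edited and parental trophozoites, include your usual loading control, and look for a band near 94 kDa confined to the edited line.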